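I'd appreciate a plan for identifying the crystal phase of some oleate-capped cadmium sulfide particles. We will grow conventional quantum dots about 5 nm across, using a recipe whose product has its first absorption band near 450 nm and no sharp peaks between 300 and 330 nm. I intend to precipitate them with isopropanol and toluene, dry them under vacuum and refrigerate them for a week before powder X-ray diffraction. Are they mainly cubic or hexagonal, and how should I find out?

Your preparation is suitable, and you can use ordinary powder diffraction.

That solvent pair is a concern for oleate-capped CdS magic-size clusters, much smaller particles of one exact size. Purifying those sometimes produces conventional dots, and temperature switches them between isomers absorbing at 311 and 322 nm. Because findings vary between groups, people handling those clusters should compare absorption spectra across purification, storage and measurement. Your starting material already consists of 5 nm dots, with neither cluster peak, so there is no cluster population to lose or switch.

Precipitate and wash the dots as planned, since excess cadmium oleate adds unwanted scattering. Spread the dry powder on a low-background holder and scan from about 20 to 60 degrees in two-theta with copper radiation. Count long enough to define the broad reflections.

Compare the whole pattern with cubic and hexagonal CdS references, allowing for size broadening and stacking faults. The reflections near 37 and 48 degrees are useful signs of hexagonal stacking. Report the phase, or mixture of phases, that fits best.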